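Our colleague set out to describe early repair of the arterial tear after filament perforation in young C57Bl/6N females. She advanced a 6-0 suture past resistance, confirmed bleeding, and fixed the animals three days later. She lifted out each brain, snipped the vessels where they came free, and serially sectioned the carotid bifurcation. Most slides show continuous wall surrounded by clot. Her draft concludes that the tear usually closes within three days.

These slides cannot establish healing, because the tears may have stayed in the skull. In this strain, the filament usually appears to puncture the proximal intracranial carotid, near its sharp entry bend, although the site varies and the evidence is limited.

She should examine the stumps in any retained skull bases and trace filaments left in freshly euthanized pilots. In future, she should cut flush with the carotid canal under direct vision, collect through the bifurcation and proximal branches, and section from the canal end, requiring a breach flanked by intact vessel.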